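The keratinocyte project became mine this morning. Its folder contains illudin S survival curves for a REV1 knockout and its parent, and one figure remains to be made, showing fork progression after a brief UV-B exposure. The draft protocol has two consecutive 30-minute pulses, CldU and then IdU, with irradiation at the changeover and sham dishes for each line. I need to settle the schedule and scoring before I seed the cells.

Keep the pulses back to back and score IdU/CldU on individual joined tracks. I would insert roughly three drug-free hours if these fibers were testing illudin S, since it needs activation and early labeling can hide a tolerance defect. That drug appears only in the survival work, though. My figure uses UV-B, which makes pyrimidine dimers as the light is absorbed, so forks face lesions from the start of IdU. I'll follow the draft and compare each line's ratios with those from its sham dish.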